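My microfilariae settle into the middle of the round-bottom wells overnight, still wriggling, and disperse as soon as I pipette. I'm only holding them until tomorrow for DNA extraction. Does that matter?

No, that's normal. Microfilariae don't swim well enough to stay suspended, so they sink, and the round bottom gathers them in the middle. Wriggling and dispersing when you pipette are just what healthy ones do, and the DNA will be fine. Leave them as they are until tomorrow, with the lid on so the wells don't dry out.

The settling actually helps with collection. Draw off most of the medium from the side, resuspend the larvae in what's left and transfer them to a 1.5 ml tube. Rinse each well with PBS, add that to the tube, and check under the microscope that few remain. Low-retention tips help, as they can stick to plastic. If you need a count, take the aliquot straight after mixing.

Spin at about 1,000 to 2,000 g for five minutes and wash once in PBS, or twice if there's blood carryover. The pellet may be almost invisible, so point the hinge outwards and leave 20 µl or so behind. Then go into your usual extraction, allowing proteinase K a few hours at 56 °C, or overnight, to get through the cuticle.

If tomorrow gets busy, freeze the washed pellet at −20 °C and extract when it suits you.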